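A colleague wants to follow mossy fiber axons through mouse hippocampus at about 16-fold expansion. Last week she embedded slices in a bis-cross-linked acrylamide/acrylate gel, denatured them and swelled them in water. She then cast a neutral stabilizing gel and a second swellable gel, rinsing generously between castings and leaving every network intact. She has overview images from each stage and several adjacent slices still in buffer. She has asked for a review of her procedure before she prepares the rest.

Rinsing one gel and casting the next inside it is the customary sequence, but it leaves reactive sites behind. Some bis-acrylamide joins the network by only one end, and its free vinyl group cannot be rinsed away. The following polymerization can capture that group and bond the gels together, which is expected to restrict swelling or make it uneven.

My main request is that she consume these groups before adding more monomer. She should gently agitate the expanded first gel in 0.2% ammonium persulfate and 0.2% TEMED in pure, monomer-free water for 2.5 hours at 37 °C. Two 30-minute water washes should follow, one at 37 °C and one at room temperature, so that residual initiator does not set the next solution early. The stabilizing gel introduces fresh vinyl groups and needs the same treatment, with a check that her labels survive.

The size of the benefit is uncertain, and some uncleaved recipes work without this step. She should split her spare slices between treated and untreated preparations, then compare scale, distortion and axon continuity against pre-expansion images.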